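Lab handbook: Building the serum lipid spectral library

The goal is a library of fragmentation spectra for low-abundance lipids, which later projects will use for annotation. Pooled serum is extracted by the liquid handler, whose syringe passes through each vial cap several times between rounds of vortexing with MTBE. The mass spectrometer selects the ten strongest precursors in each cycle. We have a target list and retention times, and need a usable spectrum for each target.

1. **Cap extraction vials with plain PTFE discs.** The customary PTFE/silicone septum cracks at its facing under repeated piercing, letting MTBE leach the backing. The resulting polysiloxanes can suppress weak lipids and take their fragmentation slots. Removing the silicone typically shrinks these peaks a hundredfold or so.
2. **Install a style 5 conical side-port needle.** Blunt ones can cut out pieces of disc that clog the syringe.
3. **Add labeled standards first, queue vials at about 4°C, and avoid delays.** Solvent can evaporate through the unsealed hole. Weigh pierced vials over the longest wait to check.
4. **Extract twice, using pure MTBE for the repeat.** One pass loses phospholipids and lysophospholipids. Leave about 100 µL of upper phase at the end to avoid the interface.
5. **Run a fully pierced and vortexed blank before acquiring library spectra.** Search for peaks repeating every 74.019 Da, which an intact cap would conceal.
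6. **Count the targets with usable spectra.** Evidence for the discs covers contaminant intensity on one platform, so any gain in coverage needs confirming here.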